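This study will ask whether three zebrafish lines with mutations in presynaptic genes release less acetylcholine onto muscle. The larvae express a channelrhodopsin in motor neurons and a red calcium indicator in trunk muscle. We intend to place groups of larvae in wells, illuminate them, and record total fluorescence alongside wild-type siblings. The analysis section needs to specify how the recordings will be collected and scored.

Response height will not be the sole endpoint. In pooled C. elegans under sustained stimulation, severe vesicle-loading or priming defects can produce a normal calcium peak followed by an earlier decline. Whether fish behave this way is a risk we need to check.

We will begin with a pilot containing a known release-defective line and two wild-type pools, in three replicates, at our usual light intensity and a dimmer one. Stimulation will last 120 seconds, the duration used in worms. After subtracting baseline and any blue-light offset, we will compare raw peaks and N(t) = ΔF(t)/ΔF(peak), using each trace's own peak.

Matching peaks with a reproducibly earlier decline will show that peak scoring misses this defect. Peaks that separate only in dim light will suggest that stronger stimulation was concealing it. A decline within wild-type scatter cannot be used to score that line.

We will then test the three lines under conditions that reveal the control defect, reporting both measures. Any line resembling wild type will go to electrophysiology before we describe its release as normal.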